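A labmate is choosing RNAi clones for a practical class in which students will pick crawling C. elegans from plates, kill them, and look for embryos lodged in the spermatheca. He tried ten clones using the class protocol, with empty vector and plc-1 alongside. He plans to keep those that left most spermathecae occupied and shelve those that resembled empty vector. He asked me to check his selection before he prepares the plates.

Keep the high-occupancy clones and shelve the others, just as he proposes. Baseline counts become risky when they are used to rule out a role in contractility, because a knockdown can look normal in moving worms yet fail transit once they are immobilized, possibly through losing help from the body wall. Answering that question requires movies.

His class, however, needs only conspicuous trapping in worms taken straight off a plate, and he measured exactly that. A defect that appeared only under restraint would be invisible to the students, so filming would not change his choice.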